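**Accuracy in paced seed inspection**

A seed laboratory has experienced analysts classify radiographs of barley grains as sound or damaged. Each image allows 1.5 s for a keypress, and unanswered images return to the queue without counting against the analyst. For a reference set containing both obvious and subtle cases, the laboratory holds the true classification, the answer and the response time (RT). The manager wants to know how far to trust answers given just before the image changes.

Estimate accuracy at the deadline itself, and plan provisionally for it to be near chance, even for obvious cases. People who know a time limit appear to accept progressively weaker evidence as it approaches, whether or not lateness costs anything. They seldom miss it, but their final answers are close to guesses. Treating the limit as a passive cutoff predicts a plateau that may be some 20 percentage points too high.

1. Tally unanswered images by analyst and difficulty.
2. Fit the single-trial probability of a correct answer as logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Require b1 ≥ 0 to accommodate premature guesses, and select the breakpoint a from a grid by least squared error.
3. Evaluate every fit at 1.5 s and give the confidence interval across analysts. Do not substitute the slowest RT bin, which includes earlier, better answers.
4. Look for a steep fall, an endpoint near 50% and rare omissions in combination. Variation in evidence quality between grains, called drift variability, also makes slow answers worse. However, enough of it to approach chance would leave too many images unanswered.
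5. Compare a fixed-bound model with one that adds the same rising urgency signal to both evidence accumulators. Allow drift variability in each, and estimate the signal's offset and shape freely.
6. Judge both on predicted omissions and late accuracy as well as BIC, because the few late trials hardly affect the likelihood.
7. Confirm that the RT tail is smooth, since the endpoint is partly extrapolated and assumes gradual change. Repeat the regression on simulated fixed-bound data to see whether it reaches chance spuriously.

Support for this pattern comes from practised adults judging motion with windows near 1.5 s, and findings vary between laboratories. Verify it for seeds before changing procedures. It should not be presumed if the limit is new, under a second, often missed or much longer than analysts need.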